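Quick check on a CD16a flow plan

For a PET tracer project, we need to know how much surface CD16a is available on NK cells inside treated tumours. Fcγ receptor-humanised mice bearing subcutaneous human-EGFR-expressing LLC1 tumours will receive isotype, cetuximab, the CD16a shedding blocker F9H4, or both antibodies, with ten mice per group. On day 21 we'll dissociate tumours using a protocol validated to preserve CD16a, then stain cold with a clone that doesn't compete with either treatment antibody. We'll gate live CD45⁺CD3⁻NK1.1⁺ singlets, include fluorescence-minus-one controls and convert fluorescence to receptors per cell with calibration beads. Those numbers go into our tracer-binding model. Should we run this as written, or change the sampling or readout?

The receptor I want to count starts on an NK cell inside a treated tumour, where cetuximab engagement may drive shedding or internalisation and F9H4 should oppose the shedding. Those changes belong in the measurement. Since the cells come from the tumour itself, I don't have to assume that blood or spleen behaves the same way.

Dissociation is where I would most expect a false difference. If CD16a were shed during digestion, F9H4 could protect it in the tube and mimic a benefit in the animal. But the protocol is validated to preserve CD16a, and cold staining limits further loss. Some NK cells will go out with the debris, which would matter for total cell numbers, but I have no particular reason to think it distorts receptors per cell.

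At staining, residual treatment antibody could hide the receptor, except that this clone competes with neither. It therefore counts surface CD16a whether occupied or free. That is the receptor density a binding model starts from, with any competition depending on the tracer's own epitope. Trying to measure occupancy after digestion and washing would add little, because weakly bound Fc would have come off along the way.

At the cytometer, CD16a-bearing macrophages should fall outside the NK1.1 gate, and CD3 removes NKT cells. The gate doesn't depend on CD16a, so NK cells that have shed it still count. Fluorescence-minus-one controls locate the background, and beads put all four groups on one scale. Day 21 gives a single snapshot, but it samples the treated state being asked about, and ten mice per group is reasonable for estimating it.

I would run this as written. I am fairly confident that it will give the model a sound measure of surface CD16a per tumour NK cell at day 21, and I see no reason to change the sampling or readout.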